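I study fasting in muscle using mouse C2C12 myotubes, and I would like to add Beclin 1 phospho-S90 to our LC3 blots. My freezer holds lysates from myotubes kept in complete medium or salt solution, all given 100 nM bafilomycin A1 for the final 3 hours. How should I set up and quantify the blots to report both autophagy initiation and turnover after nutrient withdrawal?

You need a new experiment that includes drug-free myotubes, because those lanes must supply your initiation result. Bafilomycin does more than stop lysosomal degradation. At your dose and duration, it can raise phospho-S90 in fully fed cells, apparently through reactive oxygen species. A treated reference can therefore make the fasting response look too small. The evidence is qualitative and comes from human cancer cells, so check its size in muscle as follows.

1. Prepare fed and starved myotubes, each with and without bafilomycin. Expect the most LC3-II in starved, treated cells. Phospho-S90 may exceed the untreated fed level in all three other conditions, but those increases need not be equal or additive.

2. Divide phospho-S90 by total Beclin 1 to obtain P for each lane. Report P(starved)/P(fed) from the drug-free pair as the fasting response. Separately, report P(fed with bafilomycin)/P(fed) as the drug effect.

3. Pretreat additional fed wells with 5 mM N-acetylcysteine for 1 hour, then incubate with or without bafilomycin. If this prevents the drug-induced band, an oxidative cause is supported. Keep these wells out of your main comparison, because antioxidants can alter autophagy themselves.

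4. For turnover in each medium, subtract loading-normalized LC3-II without the drug from that with it. Mimicking S90 phosphorylation raises basal autophagy, so the drug might inflate your fed estimate, although that bias is unproven. See whether p62 loss in untreated myotubes agrees.

5. If the drug raises P about as much as fasting does, try shorter exposures and pick one that still accumulates LC3-II with little phosphorylation. Verify any doubtful band using nonphosphorylatable Beclin 1 mutated to alanine at the site corresponding to human S90.

A band in fed, treated myotubes does not by itself mean exhausted medium or a bad antibody. If you switch lysosomal inhibitors, test the replacement in the same way.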